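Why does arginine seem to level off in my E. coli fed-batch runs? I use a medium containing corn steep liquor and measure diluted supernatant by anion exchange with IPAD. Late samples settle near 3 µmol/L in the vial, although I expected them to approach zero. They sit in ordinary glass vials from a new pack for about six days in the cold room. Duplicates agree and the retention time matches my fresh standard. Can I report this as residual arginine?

Not yet, because your vials could supply most of that plateau. Arginine has almost no retention on that column, and even pure water in unwashed glass produces a peak in nearly the same place. It amounts to a little over half a micromole per liter at first and can reach two or three after a week in the cold. Duplicates share the error, while fresh standards miss its growth. If you were expecting glass to lower the reading by adsorption, test for added signal first.

Here is what I would do.

1. Fill glass vials from that pack, and some polypropylene ones, with pure water. Inject some now and others after six days in the cold room. The figures above have thin support and the compound is unknown, so your own blanks should decide.
2. Convert the blank peaks into arginine equivalents, b. A sample truly at concentration C reads about 100 × b/C percent high, so you need C above 20b to keep the error under 5%.
3. Make new dilutions from the original supernatants in polypropylene, along with standards and blanks. A slight, constant dip is possible with that plastic. Transferring the old dilutions would carry the contaminant along.
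4. If you must keep glass, give it 12 hours in detergent, a thorough pure-water rinse, and drying at 80 °C. Repeat the stored blanks, since washing is unproven for storage.
5. Dilute into your verified range, for instance 1.5–30 µmol/L fitted with a quadratic, and recalibrate often as the electrode ages.
6. Run uninoculated medium unspiked and at three spike levels, targeting 90–110% recovery.
7. Check any medium peak independently, because corn steep liquor can give millimolar false arginine before dilution. Cells appear to consume that interferent, so do not subtract a fixed value. Reversed phase with a gradient of 0.4% heptafluorobutyric acid and acetonitrile and charged aerosol detection works, but dilute less, since it needs about 10 µmol/L.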